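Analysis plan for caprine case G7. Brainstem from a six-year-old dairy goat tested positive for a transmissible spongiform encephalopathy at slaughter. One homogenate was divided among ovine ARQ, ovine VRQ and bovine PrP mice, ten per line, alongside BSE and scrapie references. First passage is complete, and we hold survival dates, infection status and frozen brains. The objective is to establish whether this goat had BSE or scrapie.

Each band reflects both isolate and recipient, so even goat BSE can yield scrapie-like 21K, and uniform 19K in one line cannot predict another with identical PrP. We will therefore blot positive brains individually and calculate each line's efficiency as fraction positive times a survival score. Mean survival of positives below 200, 300, 400, 500 or 600 days scores 1.00, 0.83, 0.67, 0.50 or 0.33 respectively, and otherwise 0.17. Efficiency lower in VRQ than in both other lines flags BSE. Because supporting evidence is thin, references will check this pattern, and disagreement with blots will be inconclusive.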